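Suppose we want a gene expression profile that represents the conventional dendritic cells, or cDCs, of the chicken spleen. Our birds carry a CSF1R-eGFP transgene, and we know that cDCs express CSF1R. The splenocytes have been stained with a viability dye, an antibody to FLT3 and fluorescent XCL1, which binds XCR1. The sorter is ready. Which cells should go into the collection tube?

Take all live single cells, plot FLT3 against XCL1 binding, and collect the FLT3-high XCR1-positive cluster, green or not. You may want to pick the green cells first, but expect that to discard about a fifth of the cDCs. Those cells carry just as much surface CSF1R as the others, yet show little or no eGFP, so your profile would describe only a subset. Look at eGFP afterwards, to describe what you collected. That fifth rests on limited evidence from young birds of one line, so check it in each donor.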